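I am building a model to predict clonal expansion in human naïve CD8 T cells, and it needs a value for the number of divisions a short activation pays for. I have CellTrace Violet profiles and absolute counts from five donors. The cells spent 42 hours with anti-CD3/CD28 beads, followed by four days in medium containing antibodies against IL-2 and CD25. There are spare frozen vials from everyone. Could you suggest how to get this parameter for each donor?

Use those vials to repeat the culture with IL-2 added alongside the antibodies before you fit anything. Your parameter is the plateau of mean division number, which depends on the late samples. Under blockade alone, cells die, so those samples are your least reliable. The model magnifies any error, since being off by one division changes predicted expansion twofold.

With both blockers present, about 30 U/mL IL-2 supports survival while leaving division essentially unchanged, even though it is roughly triple what the antibodies can neutralize.

1. Label the cells and activate them for 42 hours with one bead per cell and 100 U/mL IL-2.
2. Take off the beads, wash twice, and count a baseline sample.
3. Replate in complete medium with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab, and 31.6 U/mL recombinant human IL-2.
4. Set up antibodies-only wells as a division control and plain-medium wells to show what the cells' own IL-2 does.
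5. Each day for four days, record the absolute live count N_i in every generation i, and stain a sample for Myc.
6. Calculate cohort numbers, C_i = N_i/2^i. Their sum, relative to baseline, tracks survival.
7. Calculate mean division number, Σ(i × C_i)/ΣC_i. Give your model its maximum over time in the supplemented wells.

These doses come from a single laboratory, so pilot one donor first. Supplementation should raise late cohort totals, while mean division matches the antibodies-only control wherever both have enough cells. Myc, which governs how long division continues, should decline alike in both. Reduce the IL-2 if division rises, and revalidate if your antibodies differ.

If the model also needs donor-specific death rates, do not take them solely from supplemented wells, which can conceal differences in IL-2 production. Where donors differ only in plain medium, measure supernatant IL-2 and surface CD25 before assigning them different survival programs.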